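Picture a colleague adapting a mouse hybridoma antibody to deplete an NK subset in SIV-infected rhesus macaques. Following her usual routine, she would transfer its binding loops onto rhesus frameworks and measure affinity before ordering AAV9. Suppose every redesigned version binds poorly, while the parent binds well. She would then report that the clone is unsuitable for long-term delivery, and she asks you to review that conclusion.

Her report would condemn the clone for failing a step it may never need. Unaltered mouse variable domains can support months of depletion in SIV-infected macaques without immunosuppressants. Whether hers will is something only dosing can show.

She should fuse the parental domains to rhesus constant regions, using C9-tagged IgG1 with M428L/N434S, and add three miR-142 sites. Two or three seronegative, SIV-infected animals should receive intramuscular AAV9 at 3 × 10^12 genome copies/kg, with serum antibody, anti-drug antibodies, target counts and tag staining followed for 13 weeks. Stable expression with continued depletion means she can abandon the grafting.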